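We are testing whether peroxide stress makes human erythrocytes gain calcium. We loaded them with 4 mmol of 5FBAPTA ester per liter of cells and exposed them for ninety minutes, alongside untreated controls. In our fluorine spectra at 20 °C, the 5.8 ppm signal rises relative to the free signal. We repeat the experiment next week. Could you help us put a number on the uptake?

The standard calculation is bound over bound plus free, but it omits calcium complex that apparently associates with protein and escapes detection at 20 °C. That may be a third of what the chelator captured.

Next week, give the cells a calcium-free wash, lyse them, and measure at 37 °C with full relaxation. Sum the 5.8 ppm peak and the broad one near 7.3 ppm, then divide by all three areas. The increase in this fraction, times total chelator, gives uptake. Because the hidden share is uncertain, check yours by recording one lysate at both temperatures.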